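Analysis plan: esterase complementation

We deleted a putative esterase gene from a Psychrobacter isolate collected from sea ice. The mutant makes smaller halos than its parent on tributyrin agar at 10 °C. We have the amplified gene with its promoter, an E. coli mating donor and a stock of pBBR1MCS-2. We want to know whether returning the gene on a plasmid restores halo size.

We will start with a mobilizable shuttle carrying a native Psychrobacter replicon, because pBBR1MCS-2 can enter these bacteria yet fail to replicate. Better mating conditions cannot correct that. Laboratories report different outcomes, and the plain vector supports complementation in at least one strain, so we will mate both empty vectors into our mutant and compare transconjugants per recipient. Colonies with only the shuttle will implicate replication. Cloning will begin once we have recovered intact plasmid and confirmed retention after unselected growth lasting as long as the halo assay.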